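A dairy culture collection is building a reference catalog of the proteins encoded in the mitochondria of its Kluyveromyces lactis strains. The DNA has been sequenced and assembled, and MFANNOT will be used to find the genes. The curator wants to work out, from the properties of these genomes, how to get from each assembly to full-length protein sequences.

Yeast mitochondrial genes lie in AT-rich DNA, where AUA occurs often by chance. If A and T each make up 40% of independent bases, a triplet is AUA with probability 0.4 × 0.4 × 0.4, or about one in sixteen. The stops UAA and UAG together are only slightly more frequent. Walking upstream from a true AUG, you will therefore often meet an in-frame AUA before a stop.

Under table 3, the yeast mitochondrial code, MFANNOT accepts that AUA as a start, although such initiation is not established. The protein gains a false extension, perhaps a few to a few dozen residues. That length is only an estimate, which you can check by running both tables.

Table 4 has the same stops, but MFANNOT no longer starts at AUA. It follows that coordinates should come from `-g 4`.

Translation, however, must follow the organism. Join the exons and translate them separately, checking the code with Codetta. Threonine at CUN calls for table 3, customized if AUA remains isoleucine. Finally, verify AUG starts against curated homologs.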